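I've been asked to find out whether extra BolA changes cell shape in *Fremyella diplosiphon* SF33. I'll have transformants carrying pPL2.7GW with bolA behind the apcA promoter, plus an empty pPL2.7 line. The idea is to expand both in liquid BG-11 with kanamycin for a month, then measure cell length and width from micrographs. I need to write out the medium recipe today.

Those micrographs will come from cells that have survived repeated transfers under selection, so the kanamycin dose decides whether I have anything to photograph. Empty-vector SF33 tolerates 50 µg/ml, but that dose lyses the bolA line. Its ceiling is 3.5 µg/ml, which sustains both growth and overexpression. At each transfer I'll pellet a sample and look for blue or pink supernatant, a sign of lysis. Before imaging, I'll confirm excess BolA by immunoblot against the empty-vector line. The recipe for the bolA flasks will say 3.5 µg/ml.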